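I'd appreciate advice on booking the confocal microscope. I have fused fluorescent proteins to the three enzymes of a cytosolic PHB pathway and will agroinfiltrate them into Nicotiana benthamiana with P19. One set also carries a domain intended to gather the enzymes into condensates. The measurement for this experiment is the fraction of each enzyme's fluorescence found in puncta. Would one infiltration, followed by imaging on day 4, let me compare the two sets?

Yes, book day 4. Early sampling causes trouble when you measure cytosolic PHB itself, which builds so slowly that it calls for another infiltration on day 5 and collection on day 13. Your readout is enzyme fluorescence, so no polymer needs to accumulate. Fluorescent protein signals are usually strongest at days 3–5 and can largely disappear after a week, so waiting would work against you. Infiltrate once at matched culture densities, image both sets with identical, nonsaturating settings, and compare the fraction in puncta across several independent plants.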